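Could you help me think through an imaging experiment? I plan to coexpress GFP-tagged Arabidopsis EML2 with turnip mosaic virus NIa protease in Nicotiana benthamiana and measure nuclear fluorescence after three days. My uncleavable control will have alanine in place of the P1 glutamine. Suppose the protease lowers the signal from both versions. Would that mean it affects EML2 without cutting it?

No, because EML2 with that substitution can still be cut in leaves. Before imaging, tag wild type and mutant at both ends, since one fragment may barely accumulate. Express each with active and inactive protease, then blot for fragments. Surviving full-length protein does not prove resistance.

Keep the mutant if it gives no fragments while wild type is well cut. If fragments of about wild-type size appear only with active protease, the control has failed. In that case, first try alanine at both P2 and P1, and repeat the blot before interpreting any fluorescence.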